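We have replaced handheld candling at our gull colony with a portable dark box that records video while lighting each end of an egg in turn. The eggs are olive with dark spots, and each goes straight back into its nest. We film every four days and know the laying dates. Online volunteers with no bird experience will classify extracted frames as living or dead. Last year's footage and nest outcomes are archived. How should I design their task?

Build the task around one question about the blunt-end frame: "Is the line between the bright air space and the dark contents sharp and smooth?" Yes suggests life, whereas a smeared line or vague cavity suggests a dead or infertile egg. Provide an unreadable button for bad frames.

State on screen that absent vessels do not mean death. Video faces the same obstacle as still photography, because pigment can mask vessels and blood rings. The air space is much easier to see, and its edge deteriorates with decomposition.

For uncertain answers, display the pointed end, where an evenly dark shadow with a definite edge favors life. Show references of the same age, and use archived successful eggs to find when the line becomes dependable. Treat earlier blur as undecided.

This question is unproven by itself or in gulls, so run a blind pilot on separate frames of known status. Calculate each volunteer's fraction correct for living and dead embryos separately, plus kappa for agreement. Leave egg removal to an experienced candler.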